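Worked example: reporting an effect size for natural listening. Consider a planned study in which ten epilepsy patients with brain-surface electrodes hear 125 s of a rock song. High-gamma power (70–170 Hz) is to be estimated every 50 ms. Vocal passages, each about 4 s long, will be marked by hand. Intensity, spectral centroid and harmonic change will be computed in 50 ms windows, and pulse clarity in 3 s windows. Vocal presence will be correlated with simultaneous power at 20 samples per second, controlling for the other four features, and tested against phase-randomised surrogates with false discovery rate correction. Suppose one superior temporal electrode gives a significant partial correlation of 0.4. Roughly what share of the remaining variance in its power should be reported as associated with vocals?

Your partial correlation compares power and vocal presence after the same four features have been regressed out of both. Its square is therefore the fraction of residual power variance accounted for by adding vocals.

One concern is that the 2,500 samples span only about thirty passage-length stretches, so they are not independent. However, phase-randomised surrogates preserve the spectrum and hence the autocorrelation, so that slow structure is present on both sides of your significance test. It widens the uncertainty without changing what the squared correlation means. Picking the best of many electrodes could flatter the estimate for a new recording, but it would still describe this one.

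You might also ask what distinguishes vocal from instrumental passages besides the voice. The accompaniment may change in ways your four features miss, and those differences would not cancel. That would matter if you claimed voice selectivity, but "associated with vocals" accommodates it. Likewise, the cortex lags the sound by roughly 100 ms, so simultaneous samples are slightly mismatched. Against 4 s passages, this affects only a few percent of samples and would slightly weaken the correlation.

You can report about 16%, since 0.4² = 0.16. Describe it as the share of variance in that electrode's 50 ms high-gamma power associated with vocal presence during this excerpt, after linear adjustment for intensity, spectral centroid, harmonic change and pulse clarity. Its share of the total variance will be smaller to the extent that those features already explain some.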